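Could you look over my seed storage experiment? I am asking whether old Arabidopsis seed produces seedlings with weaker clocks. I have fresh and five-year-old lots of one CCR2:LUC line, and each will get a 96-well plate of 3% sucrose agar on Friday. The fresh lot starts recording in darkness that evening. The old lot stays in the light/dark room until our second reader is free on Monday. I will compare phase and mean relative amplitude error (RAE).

A quick comparison could blame seed storage for damage done over the weekend. Light/dark cycles in the wells can increase damping and failed fits, while delaying phase roughly an hour apiece. Evidence is limited, so check with age-matched fresh-lot seedlings held for zero to three cycles.

Put both lots on each plate, stagger sowing, and load each plate just before the dusk when its recording begins. Report failure percentages, and keep the weakest seedlings in the score by calculating (sum of fitted RAEs + number of failures) / total seedlings.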